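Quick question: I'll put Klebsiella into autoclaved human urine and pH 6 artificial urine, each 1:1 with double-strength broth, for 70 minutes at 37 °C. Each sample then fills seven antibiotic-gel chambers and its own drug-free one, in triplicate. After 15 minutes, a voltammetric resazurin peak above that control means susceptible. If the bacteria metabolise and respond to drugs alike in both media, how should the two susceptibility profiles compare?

The voltammetric peak reports how much resazurin is left. Active Klebsiella use it up, so a drug that slows them leaves a higher peak than the drug-free chamber. Each call is therefore a comparison within a single sample.

Could real urine upset that? Its pH may differ from 6, and since resazurin reduction involves protons, the peak could move and change somewhat in height. Urine also contains urate, ascorbate and material that can adsorb to electrodes. But urate and ascorbate mainly give oxidation signals at more positive potentials than the resazurin reduction peak, and mixing with broth halves their concentrations and softens the pH difference.

More importantly, all eight chambers receive the same mixture. Any added background, chemical loss of dye or change in electrode sensitivity affects the control along with the seven drug chambers. To change a call, the urine would have to nearly obliterate the peak or affect drug and control chambers differently, and neither is likely here. A pH effect on antibiotic potency could do the latter, but you have specified that the bacteria respond alike in both media.

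So the two profiles should match, with the same antibiotics scoring as susceptible in each. The absolute currents and peak positions may differ, but effective drugs should sit above their own control in both media, and ineffective ones should match it within the triplicate scatter.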